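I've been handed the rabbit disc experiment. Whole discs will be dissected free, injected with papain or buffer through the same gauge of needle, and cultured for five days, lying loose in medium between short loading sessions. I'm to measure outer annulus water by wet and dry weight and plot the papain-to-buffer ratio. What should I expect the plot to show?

Puncture damage is the obvious worry in such small discs, but both groups get the same needle, so it shouldn't separate them.

I'm less sure of the bottom of that ratio. I'd be treating it as normal tissue without having measured how it behaves, and a denominator that strays from expectation produces trends of its own. I remember this from quartz microbalances: as tethered particles accumulate, frequency shift outpaces energy loss, so loss per unit shift falls although the particles are no different.

Only the arithmetic carries over. My denominator is tissue freed from its surroundings and bathed for days. If it absorbs water and the papain group doesn't, the plot will dip below one, and I'd write "dehydration" about discs that had lost nothing.

That can happen in cattle discs, where control outer annulus can swell past its fresh level, probably because muscle and ligament are gone, while papain-treated annulus stays about native. Labs don't all agree, and for rabbits I can only suspect it.

To find out, I'll randomly assign discs from each rabbit to day 0 and sample them at dissection. All groups get the same wash, immediate weighing and lyophilization to constant mass. I'll plot the three water contents side by side, with intervals for each cultured group's difference from day 0, to see which one moved.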